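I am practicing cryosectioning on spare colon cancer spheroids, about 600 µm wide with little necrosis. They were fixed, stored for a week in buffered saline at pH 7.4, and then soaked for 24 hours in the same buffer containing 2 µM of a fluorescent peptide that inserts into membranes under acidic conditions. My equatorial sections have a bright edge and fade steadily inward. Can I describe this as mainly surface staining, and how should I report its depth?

Yes, that reading is appropriate. A different expectation applies when large, living, minimally necrotic spheroids receive 2 µM pH-low insertion peptide (pHLIP) variant 3 for about a day. Their acidic interiors can retain enough peptide to outweigh limited penetration, giving a moderate nonspecific rim, a dip at roughly 50-100 µm, and a far brighter core.

Your spheroids, however, were fixed and equilibrated at pH 7.4 before they met the peptide. They had no metabolism to maintain an acidic center, so there was no pH gradient to drive accumulation there. Surface binding with limited staining of the interior is the ordinary explanation.

Go ahead with a standard depth profile. Outline each section, subtract the background measured in unstained fixed spheroids, and average fluorescence in 20 µm bands from the edge. Report the depth at which intensity falls to half its edge value, with one value per spheroid and the spread among them. Describe this as staining depth in fixed material, since it says nothing about the acidity these spheroids had while alive.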